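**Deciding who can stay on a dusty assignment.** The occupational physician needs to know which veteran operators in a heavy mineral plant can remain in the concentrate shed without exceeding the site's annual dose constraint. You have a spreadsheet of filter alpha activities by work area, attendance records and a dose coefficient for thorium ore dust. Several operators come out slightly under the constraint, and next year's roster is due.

A quick sign-off could clear people who are already over the constraint. Dose inherits any error in intake, and shared air averages can be low by a factor of several. Check these operators' urine or lungs before relying on the margin.

1. Repair the air figures for the whole workforce. Measure the activity median aerodynamic diameter and confirm that the sampler suits it. From 10 µm upward, seven-hole heads may collect half or less.
2. Weigh each filter and restore the counts lost in the dust. At L mg/cm², the loss is about 30.3L − 4.90L² + 0.283L³ percent.
3. Average arithmetically, reconsider any group with a geometric standard deviation of at least 2.5, and sample the heavily exposed repeatedly.
4. Multiply by hours and 1.2 m³/h, or 1.7 for strenuous tasks. At equilibrium, one sixth of the chain's alpha activity is thorium-232.
5. Refer veterans, anyone with a suspected abnormal intake, and anyone nearing 5–6 mSv a year for measurement.
6. Check feasibility. Years at 1 Bq/day give roughly 0.2 mBq/day in urine and 20 Bq in the lungs. ICP-MS detects 0.002–0.01 mBq/day, and lung methods need 10–30 Bq. The signal must also exceed dietary background in unexposed controls.
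7. Take repeated 24-hour urines, since one is good only to a factor of about 1.6. Subtract background and divide by the current ICRP prediction for 1 Bq/day over the operator's history, assuming Type S, nose breathing and measured particle size. Compare this career-average intake with air figures for those same years.
8. See whether the decision survives other assumptions. Particle size and mouth breathing change bioassay dose by only around 20%, but threefold slower dissolution more than doubles urine-based dose. Add lung measurements if possible.
9. Trace lasting disagreement through sampling, grouping and respirator use, then revise the individual's intake and dose before rostering. Uncredited respirators cannot make bioassay read higher.

Do not simply scale everyone up, since evidence for the shortfall is limited to one industry. Where doses are low, rely on corrected air sampling.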